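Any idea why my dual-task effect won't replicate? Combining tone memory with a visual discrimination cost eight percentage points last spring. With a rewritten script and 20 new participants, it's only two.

My first suspect is that the rewrite made the tasks easier or reduced their overlap. Before blaming it, though, test the difference between the two costs directly. If individual costs have a standard deviation of ten points, 20 people give a 95% interval of nearly five points either way. With similar uncertainty last spring, eight and two could both come from a true cost of about five, especially as effects that get followed up tend to be overestimates.

Next, compare single-task accuracy across the studies. If it has risen, particularly above 90%, people may now have capacity to spare. Check tone spacing, memory load, visual contrast and duration, masking, and whether the staircase values actually reach the main blocks. If it has fallen, look for a floor effect or secondary-task demands creeping into the baseline.

If the baselines match, look at timing. A longer gap after the tones lets people finish encoding before the visual stimulus arrives, and a longer response window lets them take the tasks in turn. Run both scripts on the same machine and measure real onsets with a photodiode and audio loopback, because changing audio libraries can shift them without showing in the logs.

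The cost may also have moved. New instructions or feedback can change which task people protect, so examine accuracy and reaction time on both. Run both raw datasets through one analysis as well, checking condition labels and whether timeouts count as errors. Dropping them can hide much of a cost.

If you find a discrepancy, restore the old setting and pilot it. If not, run both scripts in the same people, in counterbalanced order, with each task staircased to 75 to 80%. With that same ten-point spread, about 34 people gives 80% power for a five-point cost, though detecting a difference between scripts may take more. If both give small costs, plan around the pooled estimate rather than the original eight.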